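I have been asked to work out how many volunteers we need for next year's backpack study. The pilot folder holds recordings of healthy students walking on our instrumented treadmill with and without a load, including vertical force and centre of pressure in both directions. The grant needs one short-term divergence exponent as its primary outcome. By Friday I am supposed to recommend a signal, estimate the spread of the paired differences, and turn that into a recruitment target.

A quick calculation could base our recruitment on an accident of the fitting window. If I fit everything over one step, I get most or all of the vertical force rise, which ends at around 0.5–0.75 stride. I get only the start for side-to-side centre of pressure, which climbs for 1.5–2 strides, and a smaller share again for fore-aft, which climbs longer. Extending to a stride adds plateau to the force fit. Nor can I reason from periodicity, because the slowest signal to flatten repeats with every step.

So the exponents come first. I will cut all recordings to 150 strides, leave them unfiltered, and use splines to get 200 samples per stride. Each signal gets its own embedding delay, at the first minimum of mutual information, and a dimension checked by false nearest neighbours, probably five. For each state I will find the closest one in a different cycle, follow the pairs forward, and average their natural log distances to get y(t). I need to keep going until the plot levels out, especially for fore-aft.

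The key decision is to fit by magnitude. With R = max(y) − y(0), my regression runs between the times when y first reaches y(0) + 0.1R and y(0) + 0.9R. With time in strides, the slope is the exponent per stride. I will inspect overlays, since the rule is inappropriate wherever slow creep makes up most of R.

Then I can estimate the paired differences, testing speed as a covariate in case it hides a load effect. I will repeat the sample size calculation with slightly different cutoffs and curve lengths. If the target swings widely, the grant should allow for that.

Those bend times are rough visual observations, and I cannot promise that this approach improves reliability. I will tabulate conventional step and stride fits alongside it, which also lets reviewers compare with the literature.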